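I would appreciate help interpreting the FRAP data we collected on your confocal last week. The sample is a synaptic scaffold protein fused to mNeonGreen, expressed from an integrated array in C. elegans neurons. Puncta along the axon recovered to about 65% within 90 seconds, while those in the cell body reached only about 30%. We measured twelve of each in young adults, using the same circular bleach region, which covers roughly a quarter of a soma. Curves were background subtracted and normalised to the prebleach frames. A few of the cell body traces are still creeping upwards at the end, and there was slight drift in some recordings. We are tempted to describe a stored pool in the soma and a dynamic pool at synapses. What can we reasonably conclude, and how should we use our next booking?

Somatic puncta recover less within 90 seconds, but they may be tag aggregates rather than stores. mNeonGreen alone can form largely immobile foci in worm neuronal cell bodies, especially when overexpressed. Also, bleaching a quarter of the soma depletes the pool available for recovery, and rising traces have not plateaued.

First, correct the drift and reanalyse with the postbleach value set to zero, normalising somatic traces to whole-soma fluorescence if you captured it.

Use the booking to compare your fusion with mNeonGreen alone, matching promoter, expression and age. Similar foci would implicate the tag. Bleach single puncta with a small region and matched bleach depth. Record every second for 30 seconds, then every 10 seconds for 10 to 15 minutes, including unbleached puncta as references. Compare plateaus and half-times by animal.

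If the difference persists, confirm it in an endogenous knock-in with monomeric EYFP (A206K), since mNeonGreen foci can persist at single copy. Demonstrating storage would require showing that somatic protein later reaches synapses, for example by photoconversion.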